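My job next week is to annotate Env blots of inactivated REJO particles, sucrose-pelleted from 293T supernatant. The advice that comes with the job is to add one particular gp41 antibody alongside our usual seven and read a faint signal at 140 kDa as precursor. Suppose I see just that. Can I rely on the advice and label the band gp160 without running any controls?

I can rely on the staining pattern. In this very system, the seven-antibody cocktail gives a strong free gp41 band and nothing at 120 or 140 kDa. The membrane-proximal antibody 2F5 picks up free gp41 and, weakly, the 140 kDa band. So I need no further justification for running a parallel 2F5 blot at 2 µg/ml, or for refusing to write "all gp120" from the cocktail.

A flat "gp160" label goes too far, though. That identity is likely but unproven, and a gp120 glycoform with a trace of co-migrating precursor could look the same. Without controls, my limit is "probably contains gp160."

Testing the assignment costs two lanes: Env-free particles, and known gp160 adjusted to the same anti-gp120 intensity as my upper band. If 2F5 stains standard and sample alike, with the empty particles clean, precursor gains support. If the cocktail sees that standard but not my band, precursor loses support.

I'll add both lanes and keep "probably contains gp160" as my working label.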